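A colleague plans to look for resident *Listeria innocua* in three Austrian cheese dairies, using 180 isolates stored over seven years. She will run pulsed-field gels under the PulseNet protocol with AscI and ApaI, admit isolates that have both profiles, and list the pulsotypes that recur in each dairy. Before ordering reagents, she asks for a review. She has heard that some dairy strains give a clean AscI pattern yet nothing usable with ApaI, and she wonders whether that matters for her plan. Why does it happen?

It does matter. Austrian dairy isolates of ST1597, and most of ST603, type with AscI but not with ApaI. They include abundant types that recur for years, so her admission rule would discard the residents she is seeking. Where they dominate, she could lose about three quarters of the collection.

The failure tracks the AscI type, which makes a trait of the strains more likely than a chance technical slip. Which trait is less clear: methylation might shield the ApaI sites, or these strains might make plugs that digest badly through incomplete lysis or carried-over inhibitors.

I would amend the plan as follows.

1. Digest with 50 U of enzyme for 4 h, at 37 °C for AscI and 30 °C for ApaI. Run 1% agarose gels in 0.5 × TBE for 22.5 h at 6 V/cm and 14 °C, with 4–40 s pulses and a 120° angle.
2. Before excluding anything, count ApaI failures by AscI type and by run.
3. Make fresh, well-washed plugs from a few failing isolates. Digest them with each enzyme beside a control that ApaI is known to cut.
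4. If the control fails, correct the procedure and repeat. If the isolates now cut, use both enzymes on fresh plugs.
5. If only the suspect isolates fail again with ApaI, first try keeping them and typing the collection by AscI. Note "ApaI non-typeable" beside the pattern, but never count that as a match, since different sequence types share it.
6. Cluster by Dice similarity and UPGMA at 1.5% position tolerance, treating only indistinguishable patterns as identical.
7. List persistent types with and without these isolates. Recurrence in one dairy over at least six months is a workable definition, although reintroduction also produces recurrence.

She should go ahead, using two-enzyme pulsotypes where both work and admitting every isolate with a good AscI pattern.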